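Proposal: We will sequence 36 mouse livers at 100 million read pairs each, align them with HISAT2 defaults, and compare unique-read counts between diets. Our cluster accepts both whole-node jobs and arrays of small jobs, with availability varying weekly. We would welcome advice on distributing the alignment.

Review: A job array could divide each sample among processes that never communicate. If a program learns from its input as it runs, each copy then learns less, and the answer depends on the division.

HISAT2 learns splice sites from earlier reads. These probably reveal extra placements more than they break ties, since splitting human data 8 to 32 ways yields about 1–2% more unique reads. I suspect the same in mouse, where cluster availability could then pass for a small dietary effect.

Chunking makes some multimapped reads look unique, so specify a few multithreaded processes, perhaps one per socket, with the same chunking for every liver. First align one sample unsplit and at your smallest and largest candidate chunk counts. Calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, because the overall alignment rate can hide the change.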